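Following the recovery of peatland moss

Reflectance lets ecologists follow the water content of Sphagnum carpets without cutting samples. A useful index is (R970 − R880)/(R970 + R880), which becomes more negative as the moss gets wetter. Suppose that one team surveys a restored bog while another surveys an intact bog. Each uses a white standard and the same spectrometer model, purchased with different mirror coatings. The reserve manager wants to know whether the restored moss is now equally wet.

Answering requires a common scale. A white standard may leave optical differences at 970 nm uncorrected, creating or hiding a gap between bogs. Evidence for this effect is sparse, so test the actual instruments.

Aim both at the same moss patches at the same moment, covering saturated through dry material. Subtract the second instrument's index from the first's. If these differences hold steady across the range, add their mean to the second instrument's survey. If they trend, fit a Deming line. Check unused patches, then compare bogs with calibration uncertainty included.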